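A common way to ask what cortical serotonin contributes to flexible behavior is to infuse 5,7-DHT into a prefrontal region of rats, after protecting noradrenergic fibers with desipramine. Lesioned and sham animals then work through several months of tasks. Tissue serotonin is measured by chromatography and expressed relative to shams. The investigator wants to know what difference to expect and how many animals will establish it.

The sample size follows from what the tissue contains on the day it is collected.

1. Start with the injury. A cortical infusion destroys nearby serotonin fibers but largely spares their cell bodies in the raphe. Serotonin can therefore return, probably through axonal regrowth.

2. Let L(t) be serotonin as a percentage of sham at time t. The detectable deficit is D(t) = 100 − L(t), which shrinks during recovery.

3. Insert regional planning values. In orbitofrontal cortex, D is roughly 80 at three weeks and roughly zero beyond three months. In medial prefrontal cortex, it is around 90 at three weeks and closes only partly.

4. Find the sampling error. With n rats per group and a common standard deviation s, the difference between means has standard error s × √(2/n).

5. Require 80% power at a two-sided alpha of 0.05. The deficit must equal 1.96 + 0.84 = 2.8 standard errors. Solving for n and adding a small-sample correction gives n ≈ 16 × (s/D)² + 1.

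6. Compare collection dates. If s is 30 points, an 80-point deficit needs four rats per group, while a 10-point remnant needs about 145. As D approaches zero, n grows without limit. Thus the obvious plan, verifying an orbitofrontal lesion after months of testing, can fail at any sample size.

7. Collect tissue when depletion matters. Schedule the decisive task early. Because its subjects must stay alive, assay a separate, identically infused cohort with its own shams as that task begins. Power this cohort using your own variance, and allow for losses.

8. Interpret accordingly. The early cohort validates the procedure without confirming each behavioral rat's lesion. Normal terminal serotonin justifies no exclusions, and a late behavioral null may reflect recovery.

The planning values rest on sparse evidence and neither define a recovery curve nor exclude a modest lasting deficit. Pilot the timing for other doses, regions or species.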